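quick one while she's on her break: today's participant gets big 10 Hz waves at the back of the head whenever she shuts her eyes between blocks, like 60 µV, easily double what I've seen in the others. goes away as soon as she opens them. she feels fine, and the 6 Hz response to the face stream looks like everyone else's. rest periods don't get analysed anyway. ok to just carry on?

Yes, carry on. That's normal alpha rhythm: about 10 Hz, largest at the back of the head, appearing when the eyes close and vanishing when they open. Its size varies a lot between people, and 60 µV is nothing unusual for a healthy adult.

It shouldn't affect your measurement either, since it goes away when she's viewing, 10 Hz falls between your 6 Hz response and its 12 Hz harmonic, and her response looks like everyone else's.

Just give her a few seconds with her eyes open before starting each block. If alpha starts creeping in during the faces, she's probably getting drowsy or losing focus, so offer a stretch and some water. Put "strong eyes-closed alpha" in the session log and run the rest as usual.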